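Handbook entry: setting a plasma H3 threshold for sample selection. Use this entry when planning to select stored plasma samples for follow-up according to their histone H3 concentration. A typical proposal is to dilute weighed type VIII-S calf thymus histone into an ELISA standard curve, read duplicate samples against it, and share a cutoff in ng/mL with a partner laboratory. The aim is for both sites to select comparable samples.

1. **Calibrate with recombinant or verified pure H3.** Tryptic LC-MS/MS places H3 well behind the H4 and H2 variants that dominate VIII-S. Assigning the whole weight to H3 overstates each standard, so expect inflated sample values and a misleading cutoff.

2. **Check any VIII-S lot kept as a control.** Run 15% SDS-PAGE with known amounts of purified core histones, adding a quantitative H3 immunoblot for overlapping bands. One lot's composition does not establish another's.

3. **Use LC-MS/MS to confirm identities, without turning its ranking into a correction factor.** H3's weak showing could reflect either a small true share or short tryptic fragments escaping detection. Both readings leave you with a mixture.

4. **Begin by recording mixed material as total mass of mixed core histones.** An H3 value requires multiplying that total by a measured H3 mass fraction.

5. **Run that control beside pure H3.** Other histones might contribute signal, so its response cannot automatically be assigned to H3.

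6. **Set the cutoff on the pure H3 curve.** Send the same calibrator to the partner laboratory before either site selects samples.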